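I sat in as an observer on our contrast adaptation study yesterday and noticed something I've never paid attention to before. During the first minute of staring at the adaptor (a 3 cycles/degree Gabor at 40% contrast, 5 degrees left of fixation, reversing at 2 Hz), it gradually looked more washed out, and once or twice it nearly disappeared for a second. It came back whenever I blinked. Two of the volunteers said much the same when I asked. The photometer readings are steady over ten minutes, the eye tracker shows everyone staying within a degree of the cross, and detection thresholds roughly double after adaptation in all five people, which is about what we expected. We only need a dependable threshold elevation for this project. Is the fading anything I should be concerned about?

No, that fading is normal, and you can carry on as you are. Prolonged viewing lowers a pattern's apparent contrast, which is the very adaptation you're trying to produce. The brief near disappearances are Troxler-type fading, common for soft-edged patterns viewed off centre with steady fixation. A blink interrupts and slightly shifts the retinal image, producing a transient that restores visibility.

The adaptor is still stimulating the early visual system while it looks faint. Your checks also cover the things that would matter: the display is stable, people are fixating, and thresholds roughly double in all five.

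I'd just add a sentence to the instructions, such as "The pattern may fade at times, which is normal, so keep looking at the cross and blink naturally." That stops volunteers from glancing at it or blinking deliberately to bring it back.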